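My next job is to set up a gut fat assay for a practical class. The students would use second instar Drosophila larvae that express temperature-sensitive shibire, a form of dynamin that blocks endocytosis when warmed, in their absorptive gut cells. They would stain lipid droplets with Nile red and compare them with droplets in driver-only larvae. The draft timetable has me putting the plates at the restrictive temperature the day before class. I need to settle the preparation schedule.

Most people would warm the plates a day ahead and expect well-filled guts by class time. I can't count on that. With a different dynamin mutant, the dominant-negative K44A, induction in second instar absorptive cells fills most of the posterior midgut with droplets within 6 hours, yet almost none are left at 24. I have no established timing for the temperature-sensitive protein. If it also gives a passing accumulation, my students would see empty guts and decide that dynamin doesn't matter.

So I need a rehearsal with an early and a late sample.

1. I'll raise both genotypes at 18°C and pick larvae of matching stage.
2. I'll move them to food already warmed to the restrictive temperature for our stock. The driver-only animals get exactly the same treatment, since heat could alter gut fat by itself.
3. I'll color the food and look for it in the gut. If feeding stops, I won't explain later differences purely by lipid transport.
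4. I'll stain both groups with Nile red before warming and at 6 and 24 hours, then photograph the posterior midgut at constant settings.
5. If only the shibire guts load and then empty, I'll have the class dissect near 6 hours. If they stay fuller than controls, the day-ahead schedule can stand.
6. If the controls rise and fall too, I'll review temperature, food and staging. If nothing loads, I'll sample at 3 and 12 hours and make sure the transgene is expressed.

On the day, each bench's plates will go into the incubator at their own time, so that everyone's larvae have been warm for equally long at dissection. I'll stain some siblings at each harvest to verify that the batch is loaded.

I'll reserve a morning start and an afternoon class for now, and fix the timetable from the rehearsal.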